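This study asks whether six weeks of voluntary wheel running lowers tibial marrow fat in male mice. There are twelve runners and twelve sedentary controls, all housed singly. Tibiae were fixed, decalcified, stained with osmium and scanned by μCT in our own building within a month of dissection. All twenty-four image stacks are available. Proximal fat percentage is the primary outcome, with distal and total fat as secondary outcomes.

Specimen handling determines whether the standard analysis is suitable. Tibiae stored for years and flown can rupture proximally and lose marrow, lowering proximal and total fat despite normal distal staining, although neither exposure is a proven cause. Ours were scanned on site within a month, so that concern does not apply. We will analyse all twenty-four bones in the usual way.

An analyst blind to activity group will view the cross-sections and outline each marrow cavity. The proximal region will extend from the growth plate to the tibia-fibula junction, and the distal region will lie below the junction. One osmium threshold will be applied to every cavity. Fat volume will equal the number of voxels above threshold multiplied by voxel volume. Fat percentage will equal 100 × fat volume / marrow volume.

We will compare runners with controls using Welch's t-test and report differences, 95% confidence intervals and sample sizes for each region. Sparse proximal staining will be read as low fat content, which is common at that site.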